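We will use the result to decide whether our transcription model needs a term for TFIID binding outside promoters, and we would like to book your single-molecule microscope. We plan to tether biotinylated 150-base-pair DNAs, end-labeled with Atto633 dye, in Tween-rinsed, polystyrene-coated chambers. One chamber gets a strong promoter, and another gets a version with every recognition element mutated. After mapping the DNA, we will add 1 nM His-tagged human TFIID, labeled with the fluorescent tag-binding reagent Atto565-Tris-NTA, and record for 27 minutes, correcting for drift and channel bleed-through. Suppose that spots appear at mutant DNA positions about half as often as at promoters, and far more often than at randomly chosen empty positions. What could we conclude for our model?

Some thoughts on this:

An excess over empty positions shows that something at the mutant DNA positions attracts something fluorescent. A model term requires more, namely that TFIID is binding ordinary internal DNA. That is plausible, since TBP and several TAFs contact DNA with limited sequence specificity, but I need to see what else would give the same picture.

Random sticking to the coating would affect empty positions equally, so it cannot explain a large excess. Bleed-through would put false spots exactly on the DNA, but that is being corrected, and residual drift would mostly erase true coincidences.

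The Tris-NTA label is noncovalent, and at nanomolar concentrations some can leave the His tag over 27 minutes. Free reagent should not recognize promoter elements, so the twofold preference probably reflects TFIID. It could still contribute to the signal shared by both chambers if it sticks to the tethered constructs.

What else do those constructs share that empty positions lack? Each has an anchor, a free duplex end and an Atto633 molecule. The dye worries me most, because it is a cationic, fairly hydrophobic aromatic group, and TFIID is a complex of over a megadalton with many potential sticky patches. Tween passivates the polystyrene, but the dye remains exposed on its tether. Binding to the dye or the end would colocalize perfectly and survive every promoter mutation. If that contributed one unit of binding and promoter recognition added another, I would get precisely the proposed ratio with no internal nonspecific binding. Nor could the images readily separate these, since 150 base pairs span only about 50 nanometers.

I am confident this result alone would not justify the term, although I cannot say how much would be artifact. It would support only a promoter preference. Before changing the model, I would repeat with dye-free mutant DNAs of two lengths, located by staining afterward, and run Tris-NTA without TFIID. Add the term only if TFIID-dependent binding persists and grows with DNA length.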